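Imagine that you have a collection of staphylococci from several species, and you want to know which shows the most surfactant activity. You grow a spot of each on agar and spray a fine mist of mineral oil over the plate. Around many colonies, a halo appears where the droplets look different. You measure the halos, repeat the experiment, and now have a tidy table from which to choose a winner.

Think about what a molecule had to do to enter that table. It had to leave the colony and travel. Staphylococci make different phenol-soluble modulins, and the less soluble ones apparently stay close to home. A strain with a smaller halo can thus have the most active colony extract, however often you repeat the spraying.

So you also test each strain in a way that removes the journey. Grow a matching plate and leave it unsprayed. Scrape the colony into 500 microliters of sterile water, vortex for ten seconds, and set 20 microliters on flat Parafilm. After a minute, photograph the drop and measure across it. Surfactant makes it spread. Water is your negative control, and one percent SDS is your positive control.

Now rank the strains twice. The halo tells you about reach, and the drop tells you about activity you can recover from the colony. We have little evidence on how often these orders differ, so compare them yourself. Where they conflict, retest and report both, and call a strain inactive only if both tests are negative.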